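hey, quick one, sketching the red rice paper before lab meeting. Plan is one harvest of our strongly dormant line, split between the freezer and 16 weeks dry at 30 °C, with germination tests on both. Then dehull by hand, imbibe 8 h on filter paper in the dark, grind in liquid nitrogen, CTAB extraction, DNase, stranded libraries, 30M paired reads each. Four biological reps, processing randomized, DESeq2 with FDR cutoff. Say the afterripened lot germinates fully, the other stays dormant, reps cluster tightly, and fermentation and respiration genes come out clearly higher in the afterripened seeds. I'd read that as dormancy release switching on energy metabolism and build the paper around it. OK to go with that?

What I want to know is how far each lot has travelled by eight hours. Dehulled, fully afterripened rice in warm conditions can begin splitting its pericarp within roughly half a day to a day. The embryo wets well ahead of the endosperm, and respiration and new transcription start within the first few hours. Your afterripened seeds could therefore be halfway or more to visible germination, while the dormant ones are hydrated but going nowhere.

That difference would at least follow from losing dormancy. But did the lots start in equally good condition? Sixteen weeks at 30 °C ages seed as well as afterripening it, whereas freezing largely halts both. RNA and mitochondria can deteriorate well before germination drops, so full germination does not exclude damage. On wetting, an embryo with impaired mitochondria may lean on fermentation while rebuilding its respiratory machinery, giving just your signature. Randomization and tight replicates cannot help, because every nondormant sample was also stored warm.

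I'd hold the headline and say that the higher expression may reflect either storage recovery or dormancy release. Compare RNA integrity numbers between lots before making libraries, treating a consistent drop as a treatment effect that you can't simply adjust away. Then put a related nondormant line through both storage treatments and measure these genes at eight hours. If they rise there too, with no dormancy to lose, storage is the likelier explanation.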